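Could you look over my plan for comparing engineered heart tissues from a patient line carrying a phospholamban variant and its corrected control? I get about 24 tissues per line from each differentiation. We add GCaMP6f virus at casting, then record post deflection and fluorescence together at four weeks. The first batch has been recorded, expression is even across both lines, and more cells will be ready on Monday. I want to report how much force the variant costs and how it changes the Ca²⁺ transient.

Take the force deficit from tissues that never received the sensor. GCaMP binds Ca²⁺ for all four weeks, which can relieve Ca²⁺-driven stress in mutants while slightly weakening controls. Equal expression cannot cancel effects that run in opposite directions, and half or more of a deficit could disappear.

1. On Monday, split each line into untransduced, empty-vector and sensor arms, with eight tissues each. Match viral doses and repeat across independent differentiations.
2. Measure force at the same age, pacing rate and external Ca²⁺. In each arm, calculate R = mean mutant force / mean control force. Report 1 − R from the untransduced arm as the variant's cost.
3. Compare empty-vector with untransduced tissues to detect effects of transduction. Then calculate I = R(sensor) / R(empty vector), where values above one indicate masking. For its confidence interval, fit log force with genotype, vector, their interaction and batch, and exponentiate the interaction's limits. Pool arms only if the interval excludes distortion large enough to matter.
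4. Plot absolute forces, since stronger mutants and weaker controls both narrow the gap.
5. Record transients in the sensor arm, remembering that those tissues may be partly treated. Cross-check sensor-free cells briefly loaded with Fura-2, which also buffers Ca²⁺ but avoids weeks of exposure. Include time to 80% decay, because amplitude and the decay constant can miss a slow tail.
6. If mutants improve, try an unrelated buffer such as parvalbumin and verify its localization, since nuclear accumulation might limit its effect. Assess stress through phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.

Describe your first batch's deficit as conditional on GCaMP6f expression and possibly a substantial underestimate. Evidence for this masking comes from one genetic background, so there is no correction factor to borrow. If your own arms exclude a meaningful interaction, you can drop the extra ones.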